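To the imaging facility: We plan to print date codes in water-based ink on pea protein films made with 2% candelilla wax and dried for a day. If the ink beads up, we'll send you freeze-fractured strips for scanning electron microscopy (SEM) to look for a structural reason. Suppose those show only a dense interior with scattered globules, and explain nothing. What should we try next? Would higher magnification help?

Thanks for asking ahead. You would be seeking a chemical difference with a technique that mostly records hills and valleys. Where unlike materials share a similar terrain, enlarging the picture may just give a closer view of the same ambiguity.

In your strips, the material that repels ink could look continuous with the protein below it. You might then clear the wax of blame and spend weeks on printer settings. Fracture images of this formulation can lack any visible layering despite wax having gathered at both surfaces, probably for want of relief at the junctions.

We would change the source of contrast. Please recast with Sudan III added to the wax before you emulsify, and include a film without wax. We'll check cross-sections for dyed bands by differential interference contrast near 200×, then scan several areas of each face by SEM at 1000–2500×. Label the underside, since turning the film over may not escape the wax. Water contact angles would add support, but roughness affects them too, so let the stained sections and the two surface surveys decide whether the wax is really dispersed.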